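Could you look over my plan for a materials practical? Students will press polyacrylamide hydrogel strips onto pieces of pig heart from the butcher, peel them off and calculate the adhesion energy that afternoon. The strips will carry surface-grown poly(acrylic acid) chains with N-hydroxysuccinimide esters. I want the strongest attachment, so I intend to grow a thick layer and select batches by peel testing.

Your plan is right. Thick grafts become a liability with the zwitterionic polymer PMPC on poly(vinyl alcohol) implants in the mouse abdomen, where they make scar capsules several times thicker than bare gel does. Butcher's tissue cannot grow a scar, and peeling directly measures the property you need. With your chemistry on polyacrylamide, thick layers take roughly ten times more energy to peel from pig heart than thin ones. Grow the thick layer, keep pressing time and peel speed constant, and give the class the batch that grips best.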